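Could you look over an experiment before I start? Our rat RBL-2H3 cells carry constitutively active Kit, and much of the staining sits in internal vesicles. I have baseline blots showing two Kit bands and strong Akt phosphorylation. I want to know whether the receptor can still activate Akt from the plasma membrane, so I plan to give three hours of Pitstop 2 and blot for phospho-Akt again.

A phospho-Akt signal depends on how much Kit remains as well as where it sits. Closing clathrin pits appears to divert mutant Kit into raft-dependent uptake and degradation within about three hours, so your plan could lower signalling simply by removing receptor. Close both routes instead.

1. Prepare cultures for vehicle, 50 µM Pitstop 2, 1 µg/mL fresh filipin, and both drugs added simultaneously. Incubate for three hours at 37 °C, protected from light.
2. Fix part of each culture and stain for Kit.
3. Blot the remainder, divide mature Kit (about 160 kDa) by a loading control such as p85, and compare with vehicle.
4. Interpret phospho-Akt over total Akt only if Kit outlines the cells and its mature band is preserved. The filipin-only sample reveals effects of disturbing cholesterol.

Evidence for rescue is qualitative and limited to one mouse line, and results differ between laboratories, so let these four conditions tell you whether it works in rat cells. Lower Akt phosphorylation after retention is still only a prediction.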